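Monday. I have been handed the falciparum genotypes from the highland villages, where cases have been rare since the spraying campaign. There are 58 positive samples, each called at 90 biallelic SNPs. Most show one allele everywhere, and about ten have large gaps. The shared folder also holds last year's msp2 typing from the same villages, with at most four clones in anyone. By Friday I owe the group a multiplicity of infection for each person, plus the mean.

A quick run could report a person with one clone as carrying fifteen, and with only 58 samples that alone would add about a quarter of a clone to my mean. THE REAL McCOIL's categorical method can do this at low transmission when maxCOI is generous, even without a single heterozygous call. My gappy samples are candidates, as are any rich in minor alleles.

So I will set maxCOI to 4, following the msp2 results, and start M0 at 2. Beside each estimate I will put the fractions of missing, heterozygous and homozygous minor-allele calls. For m unrelated clones, heterozygosity should be near the average of 1 − p^m − (1 − p)^m over called loci, with p the allele frequency.

Then I will try caps of 8 and 20 with different starts, watching the single-clone calls too. Homozygous samples that leap are artifacts. If anyone at 4 has heterozygosity supporting more, I will raise the cap. The case for capping rests on simulations, and msp2 could have missed clones.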